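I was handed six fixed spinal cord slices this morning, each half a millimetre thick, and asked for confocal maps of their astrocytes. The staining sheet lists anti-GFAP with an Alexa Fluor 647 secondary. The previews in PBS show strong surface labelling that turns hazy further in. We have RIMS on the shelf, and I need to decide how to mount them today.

I would normally use RIMS, whose drawback is that its concentrated iohexol dims xanthene dyes such as Alexa Fluor 488 and rhodamine. With a weak label of that family, I would cut the iohexol and regain the refractive index with other solutes, as in OPTIClear. But this sheet says Alexa Fluor 647, which is a cyanine, and the staining is strong. I have no reason to reformulate. I will equilibrate the slices in RIMS for equal times, mount them in it and collect the stacks.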